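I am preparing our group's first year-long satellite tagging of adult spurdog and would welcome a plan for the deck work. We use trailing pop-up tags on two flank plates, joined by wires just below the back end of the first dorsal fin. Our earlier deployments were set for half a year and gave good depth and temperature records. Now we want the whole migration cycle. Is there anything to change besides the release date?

Yes, shift the plates forward until the front wire crosses the cartilage where the first dorsal spine begins. Your present site offers only thin muscle, through which wires can creep until everything comes off. That tends to happen around the sixth or seventh month, so your earlier tags may have released just in time.

Before sailing, open a dead spurdog of your target size. Find the cartilage and note how far below it the vertebrae lie, since I cannot give you a standard depth.

On deck, line up the front holes with the spine's base. Send the first hollow needle straight across through cartilage, keeping off the spine proper and the vertebrae. You should feel extra resistance. The second needle runs parallel through muscle, one hole spacing back. Wire the padded plates together, leaving only enough harness for the tag to stream free of the fin.

Afterwards, assign a cause to each short record. Plates still hanging from a recovered tag indicate pull-through. Do check, because this advice rests on modest experience with large pregnant females.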